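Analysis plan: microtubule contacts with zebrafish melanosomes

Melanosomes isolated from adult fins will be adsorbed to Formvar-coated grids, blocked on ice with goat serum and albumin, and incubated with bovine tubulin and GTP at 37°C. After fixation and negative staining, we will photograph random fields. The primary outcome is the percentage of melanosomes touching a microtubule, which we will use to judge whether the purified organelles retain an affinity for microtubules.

Only grids blocked again at 37°C will enter the analysis. After the cold blocks and before tubulin, each will spend 15 minutes on warm 10% goat serum with protease inhibitors. Formvar blocked solely on ice can still retain microtubules at assay temperature, placing them against melanosomes by chance. Prewarming in buffer supplies no protein to cover sticky sites. Because the size of this bias is unknown, we will first count microtubules on melanosome-free grids given no block, cold blocks, or both cold and warm blocks. Scoring begins once the last are nearly bare.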